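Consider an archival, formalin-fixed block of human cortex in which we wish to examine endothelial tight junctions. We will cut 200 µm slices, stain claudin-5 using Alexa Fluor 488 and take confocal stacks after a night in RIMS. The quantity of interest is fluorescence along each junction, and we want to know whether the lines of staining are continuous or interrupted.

At fixed settings, model a junction's background-subtracted signal as

S = N × b × T(z),

where N is the amount of bound dye, b its brightness and T(z) the optical efficiency at depth z.

Index matching improves T at depth. Reading a faint stretch as low N assumes that b remains sufficient. Yet iohexol, the main solute in RIMS, lowers b for xanthenes such as Alexa Fluor 488, so weak continuous staining can look broken.

Since b rises as iohexol falls, while T needs a matched index, we should replace some iohexol with other solutes. OPTIClear reaches an index of 1.47–1.48 using 25% 2,2′-thiodiethanol and 20% N-methylglucamine alongside 32% iohexol (all w/v in water, pH 7–8 with hydrochloric acid). Even then, b stays below its buffer value.

Changing medium alters both factors, so their product must be measured. Record spare slices in buffer, soak them in either medium for at least six hours at 37 °C, and record again identically, both then and next morning. Shallow junctions mainly reflect b, while deep ones include scattering losses.

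With prompt imaging of human brain, a tie is plausible. Choose OPTIClear if deep signal over background is higher, and RIMS if they tie.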